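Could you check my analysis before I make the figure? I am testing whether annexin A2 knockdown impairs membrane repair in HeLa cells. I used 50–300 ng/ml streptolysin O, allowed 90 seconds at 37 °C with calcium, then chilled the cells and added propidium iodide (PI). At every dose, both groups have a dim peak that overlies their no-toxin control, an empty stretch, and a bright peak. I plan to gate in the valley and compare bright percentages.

A hasty valley count would call partly resealed cells repaired if they formed a shifted dim peak or an intermediate population. That would require gating at the no-toxin peak's upper edge. Your dim peaks match their controls, with nothing between peaks, even after brief repair across doses. Repair here looks all-or-none, so go ahead.

Fix one gate in the valley and plot the percentage above it against dose for both groups, including the no-toxin background. Findings vary between laboratories, so check that the peaks still coincide in each replicate.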